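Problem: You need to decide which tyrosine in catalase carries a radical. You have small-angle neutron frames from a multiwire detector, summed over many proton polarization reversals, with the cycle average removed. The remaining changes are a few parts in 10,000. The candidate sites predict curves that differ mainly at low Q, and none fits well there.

Remedy: Check the detector's contribution before choosing a site. Its response can oscillate with the frames, and leaked beam spreads that oscillation along the wires, enough to cancel a low-Q signal. Removing the average leaves this intact. Measure matched buffer with the same microwave cycle, trigger, frames, geometry and beamstop, and with comparable statistics. On a common scale, subtract each run's own cycle mean, then subtract the buffer's remainder from the protein's at every Q and frame. Refit the sites to this difference. Avoid beam-spot normalization, since the oscillation there masquerades as transmission.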